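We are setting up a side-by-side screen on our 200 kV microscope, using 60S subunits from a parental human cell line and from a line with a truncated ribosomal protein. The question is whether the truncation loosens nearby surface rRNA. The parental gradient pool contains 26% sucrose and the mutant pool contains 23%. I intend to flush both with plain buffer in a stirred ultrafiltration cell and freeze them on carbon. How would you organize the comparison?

Your readout is surface disorder, and flushing out the sucrose can create it. Free subunits may fray or aggregate while their cores still refine beautifully, including on carbon. Treating both samples alike does not solve this, since losing the region in both would hide a real difference.

Use the stirred cell only to concentrate, with both samples at 12% sucrose. Add five volumes of diluent to each pool, calculating its composition as (6 × target − pool)/5. That means 9.2% sucrose for the parent and 9.8% for the mutant. Set KCl to finish at 90–100 mM by the same rule, and include HEPES, magnesium and DTT. Take each to 2 µM, then dilute tenfold into sucrose-free buffer immediately before vitrification, leaving 1.2%.

That figure is provisional, so check contrast and dispersion around it on your instrument. Compare maps with matched particle counts, filtered to about 6 Å. Before blaming the truncation for any missing rRNA, prepare both samples again with more sucrose. If the density returns, its loss depended on handling.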